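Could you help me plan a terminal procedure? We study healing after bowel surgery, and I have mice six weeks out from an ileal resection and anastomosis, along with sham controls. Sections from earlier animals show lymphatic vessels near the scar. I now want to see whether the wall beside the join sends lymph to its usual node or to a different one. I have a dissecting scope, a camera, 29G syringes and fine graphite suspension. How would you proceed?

Order black Chinese calligraphy ink before using any of these animals. AMI is known to work, staying at the injection site while marking the node in seconds. Your graphite gives no visible drainage even from normal mouse gut subserosa, so you could mistake it for surgical obstruction. India ink has the same fault. Evans or Chicago blue at 2% travels too broadly and could mimic rerouting.

Begin with the ileum of an unoperated mouse, using ink straight from the bottle. Proceed only if the spot remains small and a vessel and node blacken within a minute. This check matters because the ranking is qualitative and limited to single ink brands.

Next, examine shams and resected mice at matched sites. With the nodes exposed and the camera running, hold the needle horizontal, bevel up, and place 10 µl under the serosa. Confirm a pocket, follow the vessel and photograph at sixty seconds. Shams should drain to the most distal of the four small-intestinal nodes.

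If well-injected shams show nothing, switch inks. Interpret negatives beside the scar cautiously, since flow there may be slower.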